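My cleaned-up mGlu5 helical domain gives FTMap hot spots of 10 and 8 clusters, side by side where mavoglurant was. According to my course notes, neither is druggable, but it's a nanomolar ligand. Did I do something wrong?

Probably not. Two adjacent hot spots right where mavoglurant binds means FTMap found the site. Your notes probably use the rule that a druggable site needs a main hot spot of at least 16 clusters, which came from soluble proteins and often fails for allosteric pockets inside GPCRs. Counts probably run low because other cavities and lipid-facing surfaces compete for a limited set of probes, and your pocket's share is split in two. A snug fit in this narrow, buried channel can still give high affinity.

Judge it by rank within the structure instead. Keep a pocket as a candidate if it has a top-three hot spot (numbered 0 to 2) or matches a top-three FTSite site. If your two share a cavity, with centres within about 5 Å, also try reranking them as a combined 18, though that's only a rough guide. Deep class C pockets like this one can rank a few places lower.

Look at where any higher-ranked sites are. If they're on lipid-facing or cut surfaces, you can rerun with a mask over them, treating the new counts as a separate result because masking can inflate them. Also check that you removed the ligand, waters, lipids and any fusion protein (4OO9 contains T4 lysozyme), and that the pocket side chains are complete.

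If that's all fine, mapping another mGlu5 structure, such as 5CGC or 5CGD, will show how much the counts depend on conformation. Small side-chain movements matter in a pocket this tight.

For your write-up, overlay mavoglurant on the probes and report 10 and 8 separately with their ranks, since the sum is only for reranking and doesn't satisfy the 16 rule. You can say that FTMap located the pocket but the threshold gave a false negative, as the nanomolar ligand shows.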